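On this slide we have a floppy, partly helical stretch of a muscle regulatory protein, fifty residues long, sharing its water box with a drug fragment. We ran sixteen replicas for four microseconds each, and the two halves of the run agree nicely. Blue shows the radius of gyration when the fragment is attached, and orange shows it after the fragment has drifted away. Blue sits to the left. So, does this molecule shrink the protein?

Notice that both curves came from a box containing ligand. Even with good convergence checks, unbound frames can be about an ångström more expanded than the protein simulated alone, which could explain this entire gap. So run the protein by itself, matching force field, box, temperature ladder and length. Subtract that mean radius from the blue mean, and combine the blocking errors in quadrature. If the difference is within error, you have no detectable shrinkage. Then plot size against helicity for both ensembles, because compact helical states can become more common without moving the average.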